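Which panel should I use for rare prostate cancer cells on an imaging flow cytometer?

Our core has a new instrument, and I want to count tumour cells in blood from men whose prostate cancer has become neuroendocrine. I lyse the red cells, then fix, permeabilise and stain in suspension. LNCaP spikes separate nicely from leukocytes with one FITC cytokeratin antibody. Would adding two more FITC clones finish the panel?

Probably not. Neuroendocrine cells can be low in cytokeratin, and extra clones widen coverage without necessarily lifting them above your gate. You could lose around ninety percent that way. Stain first with unlabelled mouse IgG1 pan-cytokeratin clones, wash, then add a bright anti-IgG1 secondary so that each primary collects several fluorescent molecules. Pick CD45 from another subclass: 5B1 works, whereas J33 would attract the secondary and make leukocytes look cytokeratin-positive. The size of the benefit on your cytometer is uncertain, so split a dim-line spike between the two protocols and compare counts.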